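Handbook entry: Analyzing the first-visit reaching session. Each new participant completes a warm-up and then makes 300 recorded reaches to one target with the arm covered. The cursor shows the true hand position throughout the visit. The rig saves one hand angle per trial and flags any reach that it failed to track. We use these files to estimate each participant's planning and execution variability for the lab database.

1. Check the schedule. During adaptation, planning noise appears to grow with the fast learning state, so constant-variance fits overstate execution noise. Here the cursor is never perturbed, and that state stays near zero.
2. Fit the usual state-space model with constant planning and execution variances, because a scaling term would have almost nothing to explain.
3. Maximize each participant's Kalman filter likelihood, setting the gain to zero on flagged trials because they supply no measurement.
4. Record both variances. One pair suffices because conditions stay the same throughout.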